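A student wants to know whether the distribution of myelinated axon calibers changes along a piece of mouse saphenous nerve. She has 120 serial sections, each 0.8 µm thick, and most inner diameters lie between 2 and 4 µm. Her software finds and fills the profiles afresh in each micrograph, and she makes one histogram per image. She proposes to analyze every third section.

**What should she do?** She should analyze every third section as proposed, converting areas with d = 2√(area/π).

**When would that spacing create extra work?** It would if software carried seeds between sections to follow these small axons individually. Wider gaps make seeds miss so much more often that total corrections rise despite there being fewer images.

**Why is her analysis unaffected?** Each image is segmented afresh, so no seed crosses a gap. Spacing cannot change the failure rate within an image, and a third of the images should need about a third of the corrections.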